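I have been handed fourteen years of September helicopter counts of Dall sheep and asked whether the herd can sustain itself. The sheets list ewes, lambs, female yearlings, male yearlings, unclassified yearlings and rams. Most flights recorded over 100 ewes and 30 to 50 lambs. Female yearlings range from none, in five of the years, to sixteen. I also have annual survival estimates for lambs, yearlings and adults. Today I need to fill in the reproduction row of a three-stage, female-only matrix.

Five years without a female yearling is implausible. With comparable coverage, I would expect half of the previous year's lambs times their survival, so 40 lambs surviving at 0.6 should leave about 12. I will run that check for every year. Similar male and female counts would prove little, because both sexes get mistaken for ewes.

Despite the yearling columns, then, the ewe column probably holds an unknown, changing share of the yearlings. Dividing lambs by recorded ewes and applying the result only to breeders would understate recruitment, possibly costing a few percentage points of annual growth.

I need a denominator that those mistakes cannot change, so for each year I will calculate:

R = lambs / (ewes + female yearlings + male yearlings + unclassified yearlings).

Then I must rebuild that denominator in the model. Female lambs equal 0.5 × R × (A + 2Y), where A and Y are adult and yearling females at the same census as the lambs. The 0.5 selects daughters, and the 2 restores the yearling males my model omits.

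With lamb, yearling and adult survivals SL, SY and SA, and next September's R, my top row is [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA]. The doubled entry sits in the lamb column because those animals will be yearlings by then. I should label it as bookkeeping, since they do not breed.

To test the formula, I imagine 120 ewes, 20 yearlings of each sex and 48 lambs. R is 0.30. Adults alone return 36 lambs, whereas 0.30 × (120 + 40) returns all 48.

If independent data show that flights encounter the yearling sexes unequally, I will replace 2 with one plus yearling males per yearling female. My report should also say that the evidence for mislabeling is indirect and that pooling cannot recover unseen lambs.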